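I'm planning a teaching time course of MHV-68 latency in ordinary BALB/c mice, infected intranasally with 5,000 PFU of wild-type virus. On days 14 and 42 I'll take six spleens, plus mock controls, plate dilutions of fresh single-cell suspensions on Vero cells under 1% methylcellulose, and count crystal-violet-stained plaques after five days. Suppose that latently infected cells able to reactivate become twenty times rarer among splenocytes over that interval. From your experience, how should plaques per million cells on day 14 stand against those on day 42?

You're plating intact, live cells, so this is an infectious centre assay, and a plaque can come either from a latent cell that reactivates on the monolayer or from infectious virus already in the spleen. The stain can't tell them apart. If that preformed virus were plentiful on day 14 and gone by day 42, it would exaggerate the decline, so how much is likely to be there?

To shift the ratio even twofold, it would have to make as many plaques as the reactivating cells do. After intranasal infection of immunocompetent mice, though, productive replication is mainly in the respiratory tract and is largely cleared by about days 10 to 14. The spleen on day 14 is near the peak of latency, with the virus carried mostly in germinal centre B cells, and preformed infectivity is usually at or below detection. There is even less by day 42. With wild-type virus in ordinary BALB/c mice, it is too small a share to disturb a twentyfold difference.

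That leaves the counts following the frequency of cells able to reactivate. The methylcellulose keeps spread local, so each successful reactivation gives about one plaque. Not every capable cell will score within five days, but the same assay is used at both times, so that efficiency should largely cancel. The spleens will be enlarged on day 14, but counting per million cells already allows for that.

I'd therefore expect about twenty times as many plaques per million cells on day 14 as on day 42, with some scatter between mice and none in the mocks. As a rough illustration, 40 per million would fall to about 2 per million. Plate several million cells in total per mouse on day 42, so that the students have enough plaques to count.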